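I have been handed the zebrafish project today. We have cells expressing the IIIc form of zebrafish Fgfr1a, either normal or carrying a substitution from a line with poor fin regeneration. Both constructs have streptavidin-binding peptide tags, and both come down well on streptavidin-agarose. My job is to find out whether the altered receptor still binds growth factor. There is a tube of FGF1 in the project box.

A quick run with that tube could have me calling a dead receptor functional. FGF1 can cling to streptavidin-agarose with no receptor present, and my blot cannot tell where eluted ligand was sitting. If the resin contributed as much as the normal receptor, a complete loss would read as a 50% drop.

So I will order FGF2. I would have expected the more basic protein to be stickier, but charge is a poor guide here.

Each receptor sample gets 5 µg for an hour at 4°C, without heparin, and so does a matching volume of bare resin. I will wash in lysis buffer with 0.3% Nonidet P-40, follow with PBS, elute in Laemmli buffer and probe for ligand and receptor.

Support for these conditions is thin, and I cannot assume that they suit the fish protein. I need to see the normal receptor pull down much more FGF2 than bare resin. Only then will I subtract the bare-resin signal and divide by captured receptor. If both receptors look alike, I will lower the dose to check for saturation.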